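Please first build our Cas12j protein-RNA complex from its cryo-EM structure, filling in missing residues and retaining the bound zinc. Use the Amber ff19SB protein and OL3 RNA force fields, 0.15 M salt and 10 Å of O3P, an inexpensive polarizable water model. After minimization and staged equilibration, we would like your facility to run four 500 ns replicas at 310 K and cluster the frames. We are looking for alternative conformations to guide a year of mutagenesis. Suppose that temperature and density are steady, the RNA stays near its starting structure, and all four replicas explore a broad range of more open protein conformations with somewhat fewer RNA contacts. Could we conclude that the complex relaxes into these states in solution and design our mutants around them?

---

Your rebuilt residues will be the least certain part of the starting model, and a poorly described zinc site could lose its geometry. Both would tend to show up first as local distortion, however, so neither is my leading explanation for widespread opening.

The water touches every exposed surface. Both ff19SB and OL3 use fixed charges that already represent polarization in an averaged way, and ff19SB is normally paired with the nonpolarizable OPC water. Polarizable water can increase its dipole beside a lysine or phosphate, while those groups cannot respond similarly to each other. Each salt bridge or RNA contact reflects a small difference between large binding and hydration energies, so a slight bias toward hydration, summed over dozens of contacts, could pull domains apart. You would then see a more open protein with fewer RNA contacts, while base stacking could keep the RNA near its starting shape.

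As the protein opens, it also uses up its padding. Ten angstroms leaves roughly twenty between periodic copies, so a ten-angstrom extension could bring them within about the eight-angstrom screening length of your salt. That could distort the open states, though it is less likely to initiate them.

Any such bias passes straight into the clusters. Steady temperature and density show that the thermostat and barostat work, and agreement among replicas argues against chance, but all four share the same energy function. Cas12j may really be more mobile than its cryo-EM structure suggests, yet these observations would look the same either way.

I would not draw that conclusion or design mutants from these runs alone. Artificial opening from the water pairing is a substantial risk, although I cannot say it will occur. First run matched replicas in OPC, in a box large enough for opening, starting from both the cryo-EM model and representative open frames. Would those two starting points carry equal weight? An open frame that closes and regains RNA contacts counts against that state. One that stays open tells you little, because a damaged protein may need far longer than 500 ns to refold or recover its zinc. Support must therefore come from openings that arise afresh from the cryo-EM model.

Could OPC have a bias of its own? Your set-up cannot answer that. It is only through simulation experiments that OPC has been found sometimes to disrupt protein-RNA interfaces and intricate RNA folds in microsecond runs, and the evidence on interfaces is thin. A second fixed-charge pairing would help expose this.

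Base your mutants on openings that arise from the cryo-EM model in both ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E, using the larger box. Restrain the zinc, and monitor the protein fold, interface and RNA tertiary contacts throughout. I am confident that the O3P runs alone cannot justify a year of work, and even recurring states remain hypotheses for the mutants to test.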